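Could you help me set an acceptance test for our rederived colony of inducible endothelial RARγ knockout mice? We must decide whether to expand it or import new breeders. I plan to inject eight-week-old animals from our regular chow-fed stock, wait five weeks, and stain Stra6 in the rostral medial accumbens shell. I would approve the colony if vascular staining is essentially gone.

That test could make you discard a good colony. With chow-reared mice, expect only a moderate fall in vascular Stra6 at five weeks. Near-complete loss appears when deletion comes before the vitamin A supply, so build your test around early induction.

1. Start new litters, with dams on 0 IU/kg vitamin A from embryonic day 14 and weanlings on the same. Depleting your existing adults is not a validated substitute.
2. Give four-week-old knockouts and Cre-negative littermates three daily intraperitoneal doses of 2 mg tamoxifen.
3. Provide 14,000 IU/kg between five and six weeks of age, then collect. Leave a subset of each genotype depleted.
4. Measure Stra6 coverage along CD31-positive vessels and subtract the matching depleted value. A working line shows little gain, especially in strong staining, while controls rebound.
5. If knockouts stain substantially, combine the stain with in situ hybridisation for the deleted exon, using Cre-negative sections to prove the probe. Exon retention in stained cells means deletion needs improving.

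Hold the import order, and expand the colony if controls rebound while knockouts stay nearly negative.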